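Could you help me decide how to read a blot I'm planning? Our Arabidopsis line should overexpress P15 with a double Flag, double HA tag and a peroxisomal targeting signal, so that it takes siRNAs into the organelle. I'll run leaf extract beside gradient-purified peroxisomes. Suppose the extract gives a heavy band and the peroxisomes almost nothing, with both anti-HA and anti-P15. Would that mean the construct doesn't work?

The usual reading is failed import, but this fusion can deliver small RNA while barely showing in peroxisomes, even with anti-P15. That blot could make you discard a working line.

Isolate peroxisomes side by side from plants expressing the fusion with and without the signal, checking for similar hydroxypyruvate reductase levels. Probe both for a bound siRNA found in total RNA from each line. Use more peroxisomal protein for the fusion blot than for the marker. Detecting neither protein nor siRNA leaves import unproven. If the siRNA arrives only with the signal, keep your construct.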